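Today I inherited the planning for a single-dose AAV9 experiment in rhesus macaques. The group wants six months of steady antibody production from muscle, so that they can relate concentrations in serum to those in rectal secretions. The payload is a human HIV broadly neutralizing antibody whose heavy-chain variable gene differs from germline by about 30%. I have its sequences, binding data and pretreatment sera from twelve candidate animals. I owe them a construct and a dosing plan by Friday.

My first question is how seriously to take the history of vectored antibodies disappearing within weeks because of anti-drug antibodies (ADA). That history can mislead when it is carried over to a different kind of molecule, such as a lightly mutated mouse antibody on rhesus constant regions, which may last for months unaided. It comes largely from heavily mutated HIV antibodies. At 30% from germline, ours is exactly that kind of molecule. The history applies, and I'll plan for ADA as usual.

1. I'll use rhesus IgG1 constant regions with the LS substitutions, removing avoidable foreign sequence and extending half-life. The mutated variable domains will remain likely targets, but reverting them could cost the binding that defines this antibody.
2. I'll include miR-142 target sites to reduce expression in antigen-presenting cells, without counting on them to be enough.
3. I'll confirm secretion and antigen binding in culture before ordering vector.
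4. I'll screen the twelve sera and enroll AAV9-seronegative animals, saving aliquots as ADA baselines.
5. I'll agree on a temporary immunosuppressive regimen with the veterinarians, beginning around the intramuscular injection and including safety monitoring. Our endpoint is antibody distribution, so disturbing lymphocytes is a tolerable cost.
6. I'll measure serum antibody and ADA weekly at first, collect matched secretions, and return to frequent sampling when the drugs stop, since a response could emerge then.
7. I'll allow for loss of expression when setting group size, and define failure beforehand as rising ADA with a sustained collapse in serum antibody.

Immunosuppression doesn't guarantee six months of expression, so I'll dose a small first group and follow it past drug withdrawal before committing the others. Friday's proposal will be the conventional one, with ADA control built in from the start.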